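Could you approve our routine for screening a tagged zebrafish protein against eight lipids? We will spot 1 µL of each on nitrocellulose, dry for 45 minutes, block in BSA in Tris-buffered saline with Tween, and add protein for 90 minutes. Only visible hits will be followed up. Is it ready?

Notice that you score each target after laying another material over it. Whatever a probe cannot touch goes uncounted. One antibody can leave the centres of huntingtin protein clumps dark while another fills them, probably because the first one's site is less available inside.

Your BSA could hide lipid head groups, and you would discard true partners. On PVDF in phosphate buffer, pre-blocking can diminish or eliminate signals; nitrocellulose and Tris remain untested.

So add a pilot comparing both orders. Stir protein at 1–5 µg/mL into fresh 3% BSA buffer, and immerse one dry, unblocked membrane directly. Give a pre-blocked twin the same mixture for the same 90 minutes, and image them together. If simultaneous blocking and binding reveals more while solvent spots stay blank, screen that way.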